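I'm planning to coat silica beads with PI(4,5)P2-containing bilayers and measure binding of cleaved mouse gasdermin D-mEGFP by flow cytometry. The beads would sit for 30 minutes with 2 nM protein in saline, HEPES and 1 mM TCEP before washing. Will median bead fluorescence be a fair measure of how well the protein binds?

The TCEP in your incubation stands out. In single-molecule imaging, that dose lowers the density of cleaved mouse gasdermin D spots on washed PI(4,5)P2 bilayers, so dim beads might reflect your buffer. The effect is unproven on beads, and labs get differing results, but start without TCEP, DTT or 2-mercaptoethanol.

To check, give half of one cleaved batch 1 mM TCEP for 30 minutes at matched pH, and compare bead fluorescence, using uncleaved protein as background. Leave TCEP out unless treated beads clearly exceed background and are at least as bright as untreated ones.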